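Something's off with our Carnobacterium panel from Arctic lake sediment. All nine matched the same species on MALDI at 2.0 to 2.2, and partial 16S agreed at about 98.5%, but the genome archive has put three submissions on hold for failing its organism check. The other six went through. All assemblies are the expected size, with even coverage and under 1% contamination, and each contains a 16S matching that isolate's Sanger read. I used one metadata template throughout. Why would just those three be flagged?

Most likely, those three belong to a close sister species of the one you named. Archives such as NCBI check average nucleotide identity (ANI) against type strain genomes, which resolves relatives that MALDI and partial 16S can miss. A sister species absent from the MALDI library can share enough protein peaks to score 2.0 or more, even when more distant relatives clearly fail. Your 98.5% is also slightly below the usual 98.7% species guideline, so the two results together establish only the genus. Your checks make contamination, swaps and metadata errors unlikely.

These false matches don't occur with every genus or library, so check by running all nine through FastANI or skani, against each other and the Carnobacterium type strain genomes. The species boundary is about 95 to 96%. If the three match another named species, ask the archive to rename them. If they match none, use "Carnobacterium sp." with strain identifiers, and check them in TYGS, where digital DNA hybridisation below 70% against all close type strains would support a new species.

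Look closely at the accepted six too, because an inconclusive check can also let a genome through.

If all nine comfortably match the intended type strain, suspect a problem with the archive's reference. Send the curators your results and ask which genome triggered the hold, with its identity and coverage figures.

I wouldn't resequence anything. Do keep all nine safely frozen, as an undescribed species is quite plausible from Arctic sediment.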